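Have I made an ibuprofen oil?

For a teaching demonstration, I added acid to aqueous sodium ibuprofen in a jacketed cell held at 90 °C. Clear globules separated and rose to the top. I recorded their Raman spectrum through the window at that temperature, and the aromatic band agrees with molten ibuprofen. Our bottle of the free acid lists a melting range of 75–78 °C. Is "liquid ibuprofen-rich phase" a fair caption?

That caption is fair. Agreement with a melt band needs independent backing when droplets are supercooled, because they may have become an unfamiliar polymorph with the same band position and outline.

You formed and measured yours at 90 °C, comfortably above the melting point of ibuprofen's stable crystal. Less stable forms melt lower still, so crystallization has no driving force in your cell. The ordinary reading of the spectrum holds, and you need no further test for order. Label the globules as liquid and include the measurement temperature in the caption.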